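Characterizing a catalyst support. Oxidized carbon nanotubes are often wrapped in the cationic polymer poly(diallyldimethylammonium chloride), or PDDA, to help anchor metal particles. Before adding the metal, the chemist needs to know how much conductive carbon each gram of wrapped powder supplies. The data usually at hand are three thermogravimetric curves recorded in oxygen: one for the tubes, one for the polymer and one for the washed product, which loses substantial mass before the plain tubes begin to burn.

It is tempting to treat the product's curve as a weighted sum of the other two. That requires each component to behave as it does alone. Oxidized tubes, however, can apparently burn together with an amine-based coating. Their carbon is then assigned to polymer, whose share may be doubled or tripled despite blank correction.

Nitrogen provides a better measure because its amount does not depend on when anything burns. Remove unbound PDDA and other nitrogen sources, dry the product, and perform CHN analysis on it and on both ingredients. Use PDDA with the counterion actually applied. The nitrogen mass percentages give the polymer fraction:

f = (N_product − N_tubes)/(N_PDDA − N_tubes).

Each gram supplies 1 − f grams of tubes. The calculation presumes that bound and free PDDA have the same composition, and it needs a nitrogen gain well beyond analytical scatter. Nitrogen-doped tubes reduce its precision.

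Premature combustion has been inferred for only a few related coatings. To assess it for PDDA, look for a thermal loss much greater than f and the plain tubes' contribution can explain.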